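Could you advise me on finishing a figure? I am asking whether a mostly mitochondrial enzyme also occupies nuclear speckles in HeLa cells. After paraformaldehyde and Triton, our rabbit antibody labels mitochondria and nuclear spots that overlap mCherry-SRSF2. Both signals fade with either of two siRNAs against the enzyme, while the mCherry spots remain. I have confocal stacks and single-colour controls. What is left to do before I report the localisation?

You can go straight to quantification. Trouble arises when nuclear bodies fail to stain, because an antibody that works elsewhere can miss its target inside them. That would call for testing the antibody on bodies containing a fluorescent version of the enzyme. Your speckles do stain, and knockdown confirms specificity, so no new construct is needed.

Outline speckles in the mCherry channel, subtract background, and divide their antibody intensity by that of nearby nucleoplasm. Show control and siRNA cells together, and report speckle localisation without claiming binding to SRSF2.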